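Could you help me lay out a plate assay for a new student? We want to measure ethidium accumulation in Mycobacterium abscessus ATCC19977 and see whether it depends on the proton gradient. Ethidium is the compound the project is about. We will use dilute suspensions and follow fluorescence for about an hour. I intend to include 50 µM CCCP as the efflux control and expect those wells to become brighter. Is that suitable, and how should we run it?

Use CCCP as you propose. It can mislead when an ethidium response is taken to validate a negative result for another drug, measured in dense cells after hours of incubation and washing. Your compound is ethidium itself, in a short, dilute assay. There, CCCP raises accumulation and agrees with transporter knockdown.

1. Grow at least three independent cultures to mid-log phase. Wash them, resuspend them in your assay buffer, and adjust all of them to the same low optical density.

2. Divide each suspension in two. Give one portion CCCP to a final concentration of 50 µM, and give the other an equal volume of solvent.

3. Load replicate wells of a black plate. Include cells without dye, along with cell-free wells containing ethidium with and without CCCP, to measure background.

4. Add ethidium at your standard subinhibitory concentration, keeping the final volume and the delay before reading the same across treatments.

5. Read fluorescence every minute or two for an hour at 37 °C, with excitation near 530 nm and emission near 590 nm. Choose one gain that keeps the brightest wells on scale.

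6. Subtract the matching background, normalize to optical density, and average the technical wells. Plot the whole time course for each culture.

7. At an endpoint chosen beforehand, divide each culture's CCCP value by its solvent value. Summarize these ratios and their spread, counting cultures as the replicates.

A ratio reproducibly above one is the expected sign that the proton gradient helps keep ethidium out. It does not single out a particular protein, but your question does not require that. Run the plate with CCCP as the efflux control, and report such a rise as consistent with proton-driven ethidium efflux.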